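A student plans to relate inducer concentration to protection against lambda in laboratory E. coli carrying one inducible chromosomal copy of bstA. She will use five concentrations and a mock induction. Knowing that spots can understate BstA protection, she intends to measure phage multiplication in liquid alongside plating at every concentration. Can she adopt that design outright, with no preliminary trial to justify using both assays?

Question 1. Can she go straight to the paired design?

Yes. For BstA induced from the E. coli chromosome, protection is frequently greater by liquid multiplication than by spot assay, and measuring both is the default. With plates alone, she could dismiss an inducer concentration that protects well in broth. A preliminary comparison is for someone working with another defense or host, or hoping to drop the liquid assay. Her cost is one more infection and titration per sample.

Question 2. How does she obtain the liquid measurement for lambda?

She grows three independent cultures in LB to OD600 0.4, and includes 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 in the infections and lawns. She divides each culture among the six treatments and induces for 15 minutes at 37°C. Next she infects 0.2 mL portions at a final 100–1000 PFU/mL and shakes them at 37°C for the same period, between 2 and 4 hours. She ends each infection with 20 μL of chloroform, vortexes, centrifuges and titers the supernatant on a lambda-susceptible, defense-free strain. Dividing final titer by input titer gives multiplication. Dividing the mock-induced value by each induced value gives fold protection.

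Question 3. Which controls belong in the run, and how should she read the curves?

She follows uninfected growth at each concentration, since expression that slows the cells could lower phage yield by itself. She also makes sure that lambda multiplies well in the mock-induced culture and has not reached a plateau, altering dose or time if needed. She then plots protection against inducer concentration separately for each assay. Where cells grow normally and multiplication falls sharply despite plentiful plaques, she reports that concentration as protective in liquid and keeps it in her working range.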